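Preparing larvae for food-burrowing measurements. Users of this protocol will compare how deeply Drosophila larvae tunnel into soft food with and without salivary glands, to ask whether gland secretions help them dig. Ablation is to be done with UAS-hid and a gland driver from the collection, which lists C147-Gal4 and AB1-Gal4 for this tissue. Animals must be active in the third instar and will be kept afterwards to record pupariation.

Both listed drivers leave no surviving larvae with UAS-hid. They may kill vital cells outside the glands, or they may remove the glands sooner or more thoroughly.

1. Obtain the third-chromosome, GawB-derived hsp70-Gal4. Without heat shock it gives larvae that have no detectable glands and can pupariate. Match the insertion, because the lethal drivers share that vector.
2. Cross it, and any other candidate, to UAS-hid with UAS-GFP.nls and to the reporter alone. The first cross tests ablation and survival, and the second tests specificity.
3. Raise about 50 hatchlings per cross at 25°C on fresh, moist yeast paste, a diet on which they can pupariate. Give no heat shock, and stay under 30°C in case warmth activates Gal4 more widely.
4. Inspect a few siblings at each instar. Look for stray green nuclei in the reporter-only animals, where hid cannot have destroyed them.
5. Confirm gland loss and count puparia, repeating this on the burrowing food, since survival could differ there.

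Begin burrowing measurements with hsp70-Gal4 once it gives confined expression and enough glandless survivors.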